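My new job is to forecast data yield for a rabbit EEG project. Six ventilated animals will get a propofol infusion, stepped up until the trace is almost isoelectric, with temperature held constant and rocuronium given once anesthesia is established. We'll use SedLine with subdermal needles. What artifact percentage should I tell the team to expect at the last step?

Twitching is the obvious worry, but the neuromuscular block takes care of that.

I'm less comfortable about deliberately driving the signal toward zero while an algorithm grades its quality. With so little left, background noise might dominate, and a faithful recording could get a failing grade. Our last step is just such a recording. If I promise negligible artifact and we get plenty, the team will blame the needles and throw out the endpoint they wanted.

Can I borrow a number from dogs? SedLine sometimes flags their suppressed EEG without movement. With propofol or isoflurane, though, average artifact at peak suppression is lower than awake, whereas with sevoflurane it's much higher. That split is unexplained and rests on little evidence, so I can't count on it in rabbits.

I'll say "possibly low, but it could be high," and add that a low figure wouldn't mean we had missed deep suppression. In the first rabbit I'll review raw EEG, suppression ratio and muscle activity beside the flags before anything is discarded. If flat stretches are flagged, we'll ease the infusion back to continuous anesthetic EEG without touching the electrodes. Artifact should then fall if suppression was responsible.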